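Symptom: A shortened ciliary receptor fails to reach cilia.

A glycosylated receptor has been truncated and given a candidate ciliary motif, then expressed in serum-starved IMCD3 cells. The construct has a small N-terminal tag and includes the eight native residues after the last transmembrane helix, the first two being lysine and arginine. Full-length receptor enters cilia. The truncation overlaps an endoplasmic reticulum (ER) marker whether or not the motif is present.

Likely cause: The deletion has disturbed folding or removed an export element. Similar retention can follow a cut that eliminates the basic residues at the helix's cytoplasmic end, but this construct still has its lysine and arginine. Proceed to ordinary deletion mapping.

Action:

1. Verify the construct by sequencing, and reduce expression to exclude overload of the ER.
2. Confirm retention with endoglycosidase H. Sensitive protein shifts to the position of a sample fully deglycosylated with PNGase F.
3. Inspect the deleted region for amphipathic helices, lipid attachment sites and known export signals.
4. Restore those elements separately, or make progressively longer tails. Prepare each version with and without the motif.
5. Choose the shortest backbone that leaves the ER. Measure background-subtracted ciliary signal relative to whole-cell signal, alongside full-length and untargeted references, in independent cultures.

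Interpretation: A segment that restores ER exit contributes to folding or export. If the motif then raises ciliary enrichment in that backbone above the untargeted level, it has targeting activity. Report that the motif did not rescue the original truncation.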